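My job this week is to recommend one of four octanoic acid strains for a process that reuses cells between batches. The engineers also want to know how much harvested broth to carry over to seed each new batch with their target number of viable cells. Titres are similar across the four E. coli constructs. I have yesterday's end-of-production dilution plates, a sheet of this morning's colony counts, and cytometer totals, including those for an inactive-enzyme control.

Both answers hang on how many harvested cells can grow again, and the sheet cannot tell me that yet. After making a damaging product, survivors may go on surfacing as colonies for five days or so, with a different lag for each construct. Choosing today could discard the hardiest strain and inflate the transfer volume.

First I'll rescue every dilution and ink the existing colonies. The plates will stay wrapped on the bench with blanks, and I'll add new colonies to the tally daily. I'm booking at least five days, though that figure is only loosely established. My stopping signal is two days running with nothing new for any strain.

Then I'll take plates ending at 30–300 colonies and compute CFU/mL = count / (mL spread × fractional dilution). Dividing by cytometer totals ranks culturability, with the control expected near one. Carryover in mL equals target CFU divided by final CFU/mL.

I'll give the engineers recovery times separately, since lag matters for scheduling but doesn't predict how many cells survive.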